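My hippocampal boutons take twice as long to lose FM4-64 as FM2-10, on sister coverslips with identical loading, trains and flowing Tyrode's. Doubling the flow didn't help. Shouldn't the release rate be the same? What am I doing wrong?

The release rate should be the same, so you're probably missing a dye scavenger. FM4-64 leaves membranes much more slowly than FM2-10, so it can linger after fusion and be taken up again, making release look slower. Faster flow only clears dye already in solution.

Add about 1 mM ADVASEP-7 or Captisol to the wash and keep it flowing throughout the baseline and every train, since washing alone can't clear dye exposed later. This may not close the gap in every preparation, so check both dyes with scavenger. If FM2-10 is still faster, improve clearance before interpreting rates. Scavenger may also mask dye retention during brief fusions, if that is your interest.

Use one dye and the same scavenger conditions for all comparisons. FM2-10 clears more readily, though it is dimmer and usually needs 100 to 400 µM, while FM4-64 at about 10 µM pairs better with GFP. For a fusion rate independent of dye escape, use a pHluorin reporter with bafilomycin.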